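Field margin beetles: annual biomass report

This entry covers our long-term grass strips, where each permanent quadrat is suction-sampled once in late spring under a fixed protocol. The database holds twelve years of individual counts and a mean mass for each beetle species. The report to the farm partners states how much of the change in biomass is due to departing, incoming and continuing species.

1. Halve every catch at random. With N beetles, allocate a Poisson(N/2) number to A without replacement and the others to B, redrawing if either is empty. These halves differ only by chance. Never derive the baseline by shuffling years together, which absorbs real decline.

2. Partition the halves in both directions to obtain lag zero. Departures are minus the biomass of first-only species, arrivals are the biomass of second-only species, and continuing species make up the balance.

3. Match A with A and B with B across years, using several starting years. Report per half-sample, because proportional noise depends on sample size.

4. Model each component against lag, including zero, with plot and both years as random effects. Movement away from the zero point is the signal.

5. Summarise 1,000 fits to random subsets by their median and central 95% range. Allow each quadrat-year once per subset to prevent pseudoreplication.

6. Rerun without lag zero, since the controls alone might produce a slope.

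7. Check against any duplicate field samples. The substitution has had little validation, and aggregated beetles can make halves too alike.

8. Avoid the word "extinct", because scarce beetles escape capture.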